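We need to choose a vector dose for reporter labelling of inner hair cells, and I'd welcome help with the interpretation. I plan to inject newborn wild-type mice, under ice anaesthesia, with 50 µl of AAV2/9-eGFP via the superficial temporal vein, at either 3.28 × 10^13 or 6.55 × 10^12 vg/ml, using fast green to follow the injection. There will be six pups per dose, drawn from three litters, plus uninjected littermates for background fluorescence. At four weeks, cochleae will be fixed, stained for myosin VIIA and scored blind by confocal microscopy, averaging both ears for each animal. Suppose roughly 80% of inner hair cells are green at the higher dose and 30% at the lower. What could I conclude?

Your doses work out to about 1.6 × 10^12 and 3.3 × 10^11 vg per pup, a fivefold difference. Both groups share the injection volume and anaesthesia, uninjected littermates set the fluorescence background, and averaging ears correctly makes the animal the unit.

Could toxicity from the vector or eGFP distort the percentages? Turning 30% into 80% through cell loss alone would require over 60% of inner hair cells to die, all of them unlabelled. These cells form a single orderly row, so such loss would be obvious in your myosin VIIA images. Toxicity would also more plausibly remove the heavily transduced cells, which would understate labelling at the high dose. Hearing is a separate endpoint that your labelling comparison does not depend on.

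If the difference is consistent across litters and comparable cochlear regions, you can conclude that intravenous neonatal delivery labels inner hair cells in a dose-dependent way at four weeks. Choose 3.28 × 10^13 vg/ml to label most cells, or the lower dose if you want a sparser mosaic.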